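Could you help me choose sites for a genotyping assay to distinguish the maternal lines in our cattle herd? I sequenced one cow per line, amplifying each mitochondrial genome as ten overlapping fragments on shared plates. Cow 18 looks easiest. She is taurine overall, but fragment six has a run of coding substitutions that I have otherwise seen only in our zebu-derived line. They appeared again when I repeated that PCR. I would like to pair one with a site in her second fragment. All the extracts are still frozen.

Before ordering probes, establish that fragment two is really hers. Cattle mtDNA does not recombine, so your marker pair may combine two animals. Although the discordant fragment is usually the misplaced one, six could be her only authentic fragment, and your repeat left the other nine untested.

Start by listing her differences from the reference, noting additions and absences relative to the closest taurine lineage. Compare these with your zebu line, and see whether the resemblance stops at the ends of fragment six.

Next, score the conflicts with each lineage, leaving out private variants. Count 3 per coding transversion or indel, 2 per ordinary coding transition, 1 per coding hotspot or ordinary control-region change, 0.5 per control-region hotspot, and nothing for unstable control-region repeat lengths. Take the lower sum. A total of 3 deserves investigation, and 6 strongly suggests a mosaic. These cutoffs may not transfer exactly to cattle, and related lines can hide swaps, so rely on the bench test.

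That test matters most. Thaw her original extract and leave the old products aside. Amplify and sequence all of six, including overlaps, and fragment two at sites separating taurine from zebu. With enough DNA, check all ten.

Type each fragment by itself. If six stays zebu and two becomes zebu, resequence her entire genome. If both come out taurine, replace the whole of six. If both reproduce and prove to fit a single lineage, accept the extra variants as private. If they still represent two lineages, investigate contamination or a nuclear copy.

Finally, confirm expected markers and agreement of raw reads across overlaps, without editing isolated bases. Look for a donor on those plates, especially a near-identical cow, and check her for a reciprocal exchange. Then choose assay sites from the corrected genomes.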